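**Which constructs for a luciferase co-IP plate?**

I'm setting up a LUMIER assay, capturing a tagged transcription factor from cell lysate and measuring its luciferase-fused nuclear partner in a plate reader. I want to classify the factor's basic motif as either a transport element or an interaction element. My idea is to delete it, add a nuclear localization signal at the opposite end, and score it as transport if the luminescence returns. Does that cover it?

**Best answer**

Returning light won't justify that score. Your assay is still a co-IP, and a transplanted signal can revive co-IP while disguising the original motif's importance. Tagged VIN3 and VAL1, overexpressed in HEK293T cells, do exactly this: the rescued deletion associates, but a nuclear protein with one motif residue changed barely does, if at all. For any other pair, you have to find out.

Leave the motif in place, omit the extra signal, and swap the third of its four core residues for alanine. That is the position importin misses least. Also try the equivalent residue of a weakly associating nuclear paralog, if one exists. A plate reader can't see localization, so image the mutants and redesign any that end up cytoplasmic.

Give wild type, deletion, rescue, point mutants and empty tag their own wells, matching bait levels and input luminescence. Bright mutant wells are inconclusive, since the same basic residues could handle transport and interaction. Dim wells from a well-expressed nuclear mutant show that location isn't everything, without proving contact. Follow those up using purified proteins, with and without importins.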